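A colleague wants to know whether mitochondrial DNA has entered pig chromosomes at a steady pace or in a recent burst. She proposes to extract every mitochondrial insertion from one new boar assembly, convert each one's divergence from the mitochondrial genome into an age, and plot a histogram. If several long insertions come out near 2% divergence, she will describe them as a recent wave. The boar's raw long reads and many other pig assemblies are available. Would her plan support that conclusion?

It would not yet, because the young peak could consist of old insertions. Certain pig insertions are about 2% diverged in some assemblies but about 10% in most, which cuts their apparent age roughly fivefold. Overwriting with true mitochondrial sequence during assembly or error correction is the suspected reason.

Before plotting, she should find each locus by its nuclear flanks in many assemblies, preferably from different pipelines. Two or three are too few, since outliers can agree with each other. She should then align all copies to one mitochondrial genome. Most shared pig insertions will agree and can be dated as usual.

Where the boar's identity is several points higher, or few assemblies carry the locus, she should examine his raw long reads that run from unique flanks into the insertion. If their consensus is more diverged than the assembly, dating that consensus is the first thing to try. If it matches, the sequence is real, but all copies share one age, so an outlier alone cannot date the event.

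She should judge the burst from a histogram of these checked ages.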